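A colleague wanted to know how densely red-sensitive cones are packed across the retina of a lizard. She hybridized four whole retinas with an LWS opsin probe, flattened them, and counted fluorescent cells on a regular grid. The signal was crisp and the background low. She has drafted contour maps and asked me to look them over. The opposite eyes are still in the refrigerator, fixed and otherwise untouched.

Counts from hybridized tissue include only the cones that survived the procedure. In fish, processing appears to strip photoreceptors unevenly, lowering densities and moving peaks despite crisp labelling. She should check for this in her lizard. I would use the probe to learn which cone types carry LWS, then count any recognizable, uniformly positive type by shape in the untouched eyes. Dividing labelled density by that density, region by region, measures the shortfall. Where positive and negative cones look alike, she must keep the label counts and report them as probable underestimates.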